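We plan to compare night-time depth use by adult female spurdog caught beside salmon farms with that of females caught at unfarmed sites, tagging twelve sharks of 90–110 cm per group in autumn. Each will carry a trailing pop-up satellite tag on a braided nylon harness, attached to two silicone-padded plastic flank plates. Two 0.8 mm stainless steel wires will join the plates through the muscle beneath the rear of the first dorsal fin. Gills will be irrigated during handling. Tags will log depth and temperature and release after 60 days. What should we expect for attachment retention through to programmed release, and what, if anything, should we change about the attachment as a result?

I need the attachment to hold for 60 days on a shark of roughly 3–6 kg, so I'll start with the load. Assuming a typical tag about 4 cm across, its frontal area is around 0.001 m². That gives roughly 0.1 N of drag at a cruising speed of 0.5 m/s, and about 2 N during a 2 m/s burst. Buoyancy should add no more than a few tenths of a newton.

Each wire has a cross-section of 0.5 mm² and should take about 250 N to break, so swimming loads leave a wide margin even with weakening at the bends. There will be several million tailbeats, but the flexible harness and plates should limit repeated bending of the wire. Crevice corrosion is possible, though unlikely to sever suitable stainless wire in two months of cool water, and nylon will barely degrade in that time.

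Could the wires cut out through the muscle? If each crosses about 3 cm of tissue, their combined bearing area is around 50 mm², giving a few kilopascals at cruising speed before the plates take any load. That is far below tearing strength. Slow pressure damage and rubbing could still leave sores, but the padding spreads the contact, and both wires would have to migrate a long way to free plates joined through the body. I'd worry more about that over a year than over two months.

Snagging matters because it could selectively remove tags from the farm group. However, sharks feeding beneath or beside cages need not touch the netting, and nothing here indicates that they enter the pens. A stronger attachment would also do nothing to prevent a snag and could worsen the injury.

I expect most tags, plausibly ten to twelve per group, to stay on until programmed release, although that count is a judgement from the mechanics. The risk of attachment failure looks low, and I'll go ahead with the attachment unchanged.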